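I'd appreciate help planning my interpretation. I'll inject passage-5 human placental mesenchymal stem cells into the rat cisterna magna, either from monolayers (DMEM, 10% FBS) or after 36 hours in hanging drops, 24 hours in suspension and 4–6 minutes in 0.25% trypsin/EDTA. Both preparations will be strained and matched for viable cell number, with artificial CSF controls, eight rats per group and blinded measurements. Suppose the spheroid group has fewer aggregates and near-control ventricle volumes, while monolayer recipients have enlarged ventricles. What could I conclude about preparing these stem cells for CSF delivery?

The cells begin as one passage-5 population, so the first question is what they could become during 60 hours of aggregation and a few minutes in trypsin. Mesenchymal cells in spheroids typically shrink and change their adhesion proteins and secretions, and trypsin can temporarily clip surface markers. To make this a comparison of different cell types, most would have to differentiate or lose their mesenchymal potential. That is unlikely over so short a period without induction, and spheroid-derived cells generally retain their characteristic properties. Changes in size and stickiness are part of the preparation being tested.

Next, some cells are left behind in undissociated cores or on the strainer. Matching viable numbers after straining prevents this from lowering the dose. It may select smaller, less adhesive cells, but that affects the yield and the explanation of the benefit without invalidating the comparison.

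After injection, cells can disperse, attach to the meninges, clump in CSF pathways or die. Fewer aggregates could therefore reflect faster loss of the spheroid cells. That would require a large, early survival difference between equally viable doses, and brief spheroid culture gives little reason to expect one. Reduced clumping is the simpler explanation, although persistence would need measuring before claiming better engraftment. At the final measurement, the artificial CSF group accounts for the injection itself, and enlarged ventricles alongside more aggregates fit impaired CSF flow or absorption.

The supported conclusion is that spheroid culture followed by dissociation makes these cells less prone to aggregation and ventricular enlargement after cisternal delivery than monolayer preparation does. It would be the preferable preparation on those safety measures, at this dose and follow-up time in rats. Reduced obstruction is the likely mechanism, while therapeutic potency remains a separate question.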